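Layer matching is meant to identify which stage of a neural network best resembles a brain region. Regression, which reweights the network's features, can pick one layer, while similarity analysis, which does not, picks another. Each choice replicates across listeners. More data under one method cannot reveal dependence on that method.

The following case concerns membranes.

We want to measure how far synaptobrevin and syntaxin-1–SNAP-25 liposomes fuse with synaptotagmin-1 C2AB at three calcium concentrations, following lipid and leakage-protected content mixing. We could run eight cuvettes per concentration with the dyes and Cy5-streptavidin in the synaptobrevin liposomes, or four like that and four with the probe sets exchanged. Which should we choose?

The eight cuvettes commit us to one way of observing, so their agreement would be like that among listeners under one metric. With C2AB, both signals can be strong in that orientation and much weaker in the other. Uneven participation of liposomes and dye transfer without fusion are possible, unproven explanations. The first design could thus make doubtful fusion look securely measured.

Take the second. Prepare four batches, confirm that corresponding ones match in size, lipid concentration, protein incorporation and probe spectra, and repeat with independent preparations. Show the orientations side by side at each calcium concentration. Wherever they differ beyond preparation variability, neither amplitude nor their average should be called the extent of fusion.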